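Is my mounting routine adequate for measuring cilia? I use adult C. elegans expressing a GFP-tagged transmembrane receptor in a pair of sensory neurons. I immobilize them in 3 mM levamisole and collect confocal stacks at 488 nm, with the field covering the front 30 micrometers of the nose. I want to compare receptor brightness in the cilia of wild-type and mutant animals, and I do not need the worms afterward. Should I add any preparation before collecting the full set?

Keep imaging them live, with identical, nonsaturating settings for both genotypes. Extra preparation, namely a quick fixation in 95°C water, is worthwhile when autofluorescent intestinal granules obscure a membrane-anchored reporter. Your field ends at the nose, well ahead of the intestine, so those granules do not contribute. Heating would only introduce a possible source of artifacts. Use animals of the same age, capture each cilium completely, and subtract nearby background from its summed intensity. Then compare genotypes, treating each worm as one observation and repeating on separate days.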